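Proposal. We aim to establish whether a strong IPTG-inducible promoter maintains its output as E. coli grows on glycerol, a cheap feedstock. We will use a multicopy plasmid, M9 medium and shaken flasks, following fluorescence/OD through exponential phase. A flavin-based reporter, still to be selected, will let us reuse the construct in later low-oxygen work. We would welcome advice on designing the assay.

Review. Your question concerns a rate, while your readout is the size of a pool. Pools swell when their contents persist and shrink when they are cleared, even at constant input. Chromatin biologists meet this with H3.3, a protein taken to mark fast replacement of DNA packaging, which is also enriched at certain slow sites in fly cells, perhaps through longer residence. Your pool is the fluorescent reporter, and excessive clearance would make sustained output look like progressive shutdown.

The choice of reporter therefore matters. EcFbFP and PpFbFP give just this false decline when strongly expressed in minimal medium, most noticeably on glycerol. They are partly degraded, and may also run short of flavin. Please specify iLOV, and add a YFP or GFP benchmark sharing its promoter, vector and host. Compare them aerobically in M9 glycerol at several IPTG levels from 0.01 to 10 mM, subtracting nonexpressing cells' fluorescence/OD. Claim a change in promoter output only where the benchmark confirms it.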